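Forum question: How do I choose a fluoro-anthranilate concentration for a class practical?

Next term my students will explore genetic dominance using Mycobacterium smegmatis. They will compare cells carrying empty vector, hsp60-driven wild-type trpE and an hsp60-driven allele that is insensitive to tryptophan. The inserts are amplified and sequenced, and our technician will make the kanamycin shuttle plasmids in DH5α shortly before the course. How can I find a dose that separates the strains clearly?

Best answer: You will need a pilot with the finished strains, and your schedule may leave you without the crucial one. Constitutively expressed, feedback-resistant trpE can be unrecoverable in DH5α while wild type clones normally. Toxicity is the suspected cause, and rich broth or omitting the partner subunit is no assurance against it. Support is sparse and does not come from M. smegmatis, so start early and try a little of each ligation in DH5α as a check.

Ask your technician to desalt the mutant ligation and electroporate most of it directly into M. smegmatis (0.2 cm gap, 2.5 kV, 25 µF, 1,000 Ω). Spread the full recovery on 25 µg/mL kanamycin and allow three to five days. Identify clones by vector-insert junction PCR, confirm the promoter and complete gene from amplicons, and freeze the verified strain for future classes.

Then test twofold dilutions of fluoro-anthranilate in medium without tryptophan. Empty vector and wild type should respond alike. Choose a concentration that stops both while the mutant still grows.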